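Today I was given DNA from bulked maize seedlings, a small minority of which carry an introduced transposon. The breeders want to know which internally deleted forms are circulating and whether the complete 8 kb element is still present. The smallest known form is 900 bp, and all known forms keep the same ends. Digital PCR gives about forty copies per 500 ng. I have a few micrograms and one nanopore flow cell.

My instinct is to separate long from short before amplifying, since any per-cycle advantage looks enormous when raised to the fortieth power. But I would be compounding numbers I had guessed. When PCR is broken into short, purified rounds, long products can persist beside short ones, and I avoid losing material to fractionation.

I will pre-amplify for six cycles with LongAmp Taq, clean up, add unique molecular identifiers and universal tails in two cycles, and clean again. Then comes the essential part, which is four rounds of ten cycles with universal primers and ten-minute extensions at 65°C. Between rounds, I will purify with 1.0× beads, elute in 30 µl, and put 10 µl into fresh mix.

Support for this schedule comes from human DNA, so maize needs a pilot. I will look for bands from 900 bp to 8 kb and compare deduplicated lengths with a small limiting-dilution set. If long products are missing, I will fractionate. Otherwise, I will run about six independent reactions. With perhaps a tenth of copies recovered, a rare form could still escape me.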